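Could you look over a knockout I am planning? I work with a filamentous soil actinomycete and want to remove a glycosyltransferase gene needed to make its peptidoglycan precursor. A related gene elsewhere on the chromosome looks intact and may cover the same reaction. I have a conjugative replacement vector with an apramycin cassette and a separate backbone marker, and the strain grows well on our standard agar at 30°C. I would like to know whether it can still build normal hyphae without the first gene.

Put the selection, and every restreak up to the second crossover, on high-sucrose L-phase medium (LPMA). Standard agar alone can make such a gene seem essential. With murG in Kitasatospora viridifaciens, a backup enzyme sustains the established mutant on routine agar, but recovery calls for LPMA.

1. Autoclave 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Add 25 mM magnesium chloride and 5% horse serum.
2. Plate the mating, and after roughly 20 hours overlay with apramycin (50 µg/mL) and nalidixic acid. Allow one to two weeks.
3. Still on LPMA, isolate resistant colonies that have lost the backbone marker. Exclude residual gene copies by sensitive PCR.
4. Return verified mutants to standard agar quickly, since extended osmotic stress can select wall-free growth. Compare their hyphae with the parent's after a week.

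This approach rests on a single gene in a single species, so try both media side by side, including a known dispensable deletion. If your second enzyme cannot substitute, do not expect walled mutants from either.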